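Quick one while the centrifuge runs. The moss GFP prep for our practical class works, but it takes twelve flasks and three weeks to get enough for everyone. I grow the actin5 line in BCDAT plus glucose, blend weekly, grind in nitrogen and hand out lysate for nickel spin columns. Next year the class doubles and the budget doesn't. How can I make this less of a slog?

I'd drop the glucose first. In an actin5 line, 1% sugar can cost most of the product over two to three weeks, with little extra growth in the light. GFP or a lower dose may behave differently, so compare total fluorescence per flask with and without it over the full three weeks, as the loss may not show early. Also try sugar-free flasks with 10 µM of the auxin NAA, which can raise expression.

Then stop growing it to a deadline and stockpile tissue. GFP keeps well at −80 °C, so you can harvest whenever convenient, press the moss dry and freeze it in class-sized packs.

- Find out how little each student needs. Run a twofold lysate dilution series through the spin columns, elute in the minimum volume and view under blue light through an orange filter. Halving the load or working in pairs could cover the doubling by itself.
- Replace the flasks with two 5 L bottles, bubbled by an aquarium pump through 0.2 µm filters at about 0.3 vvm. Keep them near 24 °C beside LED shop lights. Omitting glucose also limits contamination.
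- Harvest three quarters every 10 to 14 days, blend the remainder and top up with BCDAT. Keep a backup plate.
- Swap the mortar for a kitchen blender, using about 3 mL of cold binding buffer per gram. Compare it once against nitrogen grinding, as filaments can resist breakage. Freeze aliquots and spin after thawing so the columns don't clog.

If the lesson is really about purification, His-tagged GFP from E. coli is easier still. One litre usually gives tens of milligrams, and you could keep a moss plate for microscopy.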